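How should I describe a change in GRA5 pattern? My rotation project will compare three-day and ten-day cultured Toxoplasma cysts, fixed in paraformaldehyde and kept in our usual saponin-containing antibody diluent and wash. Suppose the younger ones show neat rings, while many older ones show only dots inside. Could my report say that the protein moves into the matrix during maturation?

That sentence would credit the parasite with a change your buffers create. Prolonged saponin removes the GRA5 ring more often as cysts age, affecting upwards of half at ten days, even when every sample is handled alike.

Stain fresh coverslips at both ages. Fix for 10 minutes in 4% paraformaldehyde, quench in 0.1 M glycine, and permeabilize for 10 minutes in 0.01% saponin. Make the block, diluent and washes without detergent, which preserves the ring. Keep your usual preparation alongside, since the brief exposure won't let Dolichos lectin stain three-day walls and may not open up the matrix.

With rings retained in the new set, you could safely write, "Peripheral GRA5 persists in mature cysts. Its loss under continuous saponin is an artifact, more likely reflecting extraction than reduced antibody binding." Claiming to have demonstrated extraction would overreach. So would calling the dots either a natural pool or displaced material, as they could be either. Describe the dots with their staining conditions, and leave migration out of the report.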